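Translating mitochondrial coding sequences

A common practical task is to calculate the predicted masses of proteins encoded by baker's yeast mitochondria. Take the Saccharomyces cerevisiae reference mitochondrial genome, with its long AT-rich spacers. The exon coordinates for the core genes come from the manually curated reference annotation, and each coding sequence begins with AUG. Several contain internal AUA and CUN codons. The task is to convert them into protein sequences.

Join the exons in coding order and translate them with table 3, the yeast mitochondrial code. This table causes trouble when MFANNOT uses it to choose gene boundaries, because upstream AUA codons can be mistaken for starts. In that case, coordinates should first be obtained under table 4. Here the boundaries are already curated, and no program is choosing a start, so reannotation is unnecessary. Ordinary table 3 translation reads CUN as threonine, AUA as methionine and UGA as tryptophan, giving the sequences needed for the mass calculation.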